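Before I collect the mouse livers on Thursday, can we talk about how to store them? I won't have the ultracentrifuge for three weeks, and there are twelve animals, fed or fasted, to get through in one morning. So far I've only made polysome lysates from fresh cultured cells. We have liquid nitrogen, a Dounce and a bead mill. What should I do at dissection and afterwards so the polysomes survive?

Snap-freeze the tissue and make lysates on gradient day. Polysomes keep well for three weeks at −80°C.

Take one mouse at a time, alternating fed and fasted, with staggered fasting starts. Use cervical dislocation if approved, since anaesthesia and CO2 can alter translation. Cut 50 to 100 mg pieces from the same lobe and freeze them in liquid nitrogen within a minute or two. Bank several per animal in prechilled tubes.

Later, pulverise under nitrogen and Dounce the still-frozen powder in 1 ml cold polysome buffer per piece, with 100 µg/ml cycloheximide, DTT and plenty of RNase inhibitor. Add Triton and deoxycholate to 1% each, clear at 12,000 g for 10 minutes at 4°C, and load, avoiding the fat. Bead milling risks warming the sample. Practise on a spare piece first.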